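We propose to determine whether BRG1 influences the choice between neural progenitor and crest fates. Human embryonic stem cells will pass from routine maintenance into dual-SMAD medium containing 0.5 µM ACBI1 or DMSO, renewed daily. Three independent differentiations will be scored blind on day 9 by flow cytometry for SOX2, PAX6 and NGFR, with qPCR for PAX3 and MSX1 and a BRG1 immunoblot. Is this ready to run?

My concern is that the perturbation and the process under study begin together. In such a design, the earliest part of the process is never properly tested. The target may still be working then, or its earlier work may still be in place, and showing that it is absent at the end addresses neither possibility.

For BRG1, one of these probably applies during the opening hours of induction, though they haven't been told apart. Your schedule can be expected to produce a convincing blot beside unchanged NGFR, PAX3 and MSX1. You would report little role for a protein whose earlier removal does redirect cells toward crest.

Please revise before starting. However promptly ACBI1 acts, the primary arm should receive it from day −1, in pluripotency medium, through day 9, with DMSO matched throughout. Add a day 0 check for BRG1 loss and retention of OCT4 and NANOG, which addresses the concern that pretreatment pushes the starting cells out of pluripotency.

Then separate onset from duration. If wells are scarce, keep your day 0 start as one comparison, and add two pretreated arms washed out on days 0 and 3, confirming that BRG1 returns within 24 hours. The earlier washout should give no crest, and the later should match continuous treatment.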